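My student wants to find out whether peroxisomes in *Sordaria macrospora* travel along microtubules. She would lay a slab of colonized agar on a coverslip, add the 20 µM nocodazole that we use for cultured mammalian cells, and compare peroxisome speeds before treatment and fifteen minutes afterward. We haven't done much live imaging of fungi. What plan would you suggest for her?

Have her confirm that the microtubules actually go, or continued movement will prove nothing. In *Podospora anserina* on inverted agar blocks, bundles linger at 175 µM but mostly vanish soon after 350 µM is applied, judging from appearance alone. Labs' results conflict, and *Sordaria* may not need as much. She should test 20, 100, 175 and 350 µM with labeled tubulin in her own slabs, alongside equal-DMSO controls. Then she should use the lowest dose that works, check washout recovery if it is 350 µM, and track peroxisomes only in cleared hyphae.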